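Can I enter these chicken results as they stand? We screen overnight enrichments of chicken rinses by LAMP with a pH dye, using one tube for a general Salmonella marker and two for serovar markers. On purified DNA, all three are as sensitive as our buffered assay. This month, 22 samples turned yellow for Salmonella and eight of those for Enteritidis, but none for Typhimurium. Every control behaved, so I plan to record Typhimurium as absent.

Recording "absent" could clear samples in which that marker actually amplified. The dye changes only after the reaction makes enough acid, and a weak reaction can stop short. In food extracts this can affect one primer set alone, so neither the other yellow tubes nor your purified DNA results rule it out.

Retest the colour-negative serovar targets in all 22 extracts with your buffered assay or qPCR. Until then, enter "not detected by colour, unconfirmed".

Next, check each marker in chicken. Spike replicate target-free portions at tenfold steps from 1 to 10,000 CFU, then enrich and extract as usual. Read the colour, run those same reactions on a gel away from your setup bench, and test the extracts by buffered LAMP. A ladder from a tube that never turned yellow means the readout failed. Detection only in the buffered assay suggests poorer amplification.

Keep confirming negatives for any marker that needs a larger inoculum by colour. Those that match the buffered assay in chicken can be read by colour alone.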